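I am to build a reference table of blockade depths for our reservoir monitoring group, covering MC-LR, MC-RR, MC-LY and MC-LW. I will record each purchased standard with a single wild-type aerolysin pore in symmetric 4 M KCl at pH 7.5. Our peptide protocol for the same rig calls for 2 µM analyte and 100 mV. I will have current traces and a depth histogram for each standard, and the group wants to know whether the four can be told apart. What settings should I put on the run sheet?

The usual approach would be to copy the peptide protocol and top up whenever events are scarce, but that would spoil the blockades I need to measure. In this pore and salt, excess microcystin produces events with two levels, which hinder identification and often fail to return to open current, especially at lower voltage. MC-LR does this at 2 µM. MC-LY and MC-LW do it at just 50 nM.

Loading therefore matters most. I will use 50 nM for MC-LR and MC-RR, and no more than 25 nM for MC-LY and MC-LW. Those amounts are enough for long, clear blockades.

Next comes voltage. If I had only MC-LR and MC-RR, I would keep 100 mV, but there the two hydrophobic congeners linger and give too few events for reliable histograms. That evidence is qualitative, and I can see how it holds on our rig by viewing a trace at each voltage. All four are distinguishable by depth at 160 mV, so it will serve, even though it is not a known optimum. MC-RR splits into two populations between 140 and 200 mV, so I must enter both peaks under its name.

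Before building histograms or adding any stock, I will read the raw traces. If blockades have two levels, I will dilute with the same buffer and record again at the same voltage. For each recording, I will divide the number of stepped or uncleared events by the total. If that fraction falls, I keep the lower concentration. Any standard whose events have one level and clear at both concentrations needs no dilution.

A low count alone does not show overload, and I cannot rely on dilution to raise it. If events are clean and clear promptly, I will try recording longer.

The run sheet will say 160 mV, with MC-LR and MC-RR at 50 nM and MC-LY and MC-LW at 25 nM.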